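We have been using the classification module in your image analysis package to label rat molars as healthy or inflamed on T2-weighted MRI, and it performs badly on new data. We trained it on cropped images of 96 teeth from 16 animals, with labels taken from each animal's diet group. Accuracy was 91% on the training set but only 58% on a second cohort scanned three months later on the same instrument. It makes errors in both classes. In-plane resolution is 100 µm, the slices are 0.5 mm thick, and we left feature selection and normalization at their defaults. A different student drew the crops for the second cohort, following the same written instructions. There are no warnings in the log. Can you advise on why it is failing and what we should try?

The likeliest cause is overfitting. Teeth from one rat are related, so you have closer to 16 independent examples than 96, and 91% training accuracy is possible without learning anything about inflammation. I would work in this order:

1. Cross-validate the first cohort, leaving out whole animals and repeating feature selection within each fold. Accuracy near chance means the model never generalized, so cut back to three to five features. Good accuracy points to steps 3 and 4.
2. Check the labels. A cariogenic diet does not inflame every molar, and the model may be learning other effects of diet. Relabel each tooth by histology, or use micro-CT lesion depth as a proxy. Keep the stages separate, because in young rats both sound and mildly inflamed pulp horns are bright, while severe inflammation at an exposure is dark. That can cause errors in both classes.
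3. Have both students crop the same 20 teeth. If predictions change, standardize on pulp masks with fixed landmarks. At 0.5 mm thickness, choosing the neighboring slice can lose most of the pulp.
4. Compare intensities in control teeth between cohorts. T2-weighted units are arbitrary, so normalize to adjacent muscle, and confirm that coil position, sequence settings and animal age matched.

As a baseline, try logistic regression on the local pulp-to-muscle ratio and the fraction of coronal pulp above a threshold set from sound teeth. That fraction needs validating, but inflammation tends to widen the bright area without raising its peak. With so few pulp pixels, texture features are unreliable and the simpler model may win. If neither model separates histologically confirmed teeth, try thinner slices or T2 mapping, though early pulpitis may still need histology. Keep some new animals untouched for the final test.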